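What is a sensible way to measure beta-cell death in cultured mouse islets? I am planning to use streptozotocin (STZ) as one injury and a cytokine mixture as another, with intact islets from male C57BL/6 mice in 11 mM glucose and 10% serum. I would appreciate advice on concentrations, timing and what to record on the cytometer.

Record how many beta cells and how many non-beta cells remain alive. A single dead percentage won't do, because both injuries can kill both groups.

STZ enters through GLUT2, but its selectivity depends on dose. Over 16 hours, 1 mM reduces beta cells specifically, though you shouldn't assume it eliminates them. At 1.5 mM, nearly the whole islet dies. Forty hours of TNF-alpha (1000 U/ml), IL-1beta (50 U/ml) and IFN-gamma (1000 U/ml) kills about half the cells, non-beta cells included.

Use islets with a beta-cell tdTomato reporter. After treatment, disperse them, add back whatever was shed into the medium, and stain with FVS520. Set the dead gate with heat-killed cells and check recovery with counting beads. Dying beta cells lose tdTomato, so classify only living cells, and express each type's count relative to vehicle.

Pilot vehicle against 0.5, 1 and 1.5 mM STZ, dissolved just before use. Keep a dose where beta cells alone decline, probably 1 mM, and report both populations for the cytokines.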